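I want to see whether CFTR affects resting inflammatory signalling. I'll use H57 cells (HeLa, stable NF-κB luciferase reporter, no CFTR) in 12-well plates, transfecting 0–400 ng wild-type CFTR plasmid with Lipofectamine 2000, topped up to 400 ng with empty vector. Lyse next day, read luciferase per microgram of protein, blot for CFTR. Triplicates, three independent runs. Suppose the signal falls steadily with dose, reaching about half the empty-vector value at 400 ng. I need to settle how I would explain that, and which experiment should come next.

I first want to check whether the usual empty-vector comparison suits this protein and these cells. It matches DNA and lipid exposure, but assumes that making the protein is itself fairly harmless. That is safest for small soluble proteins, whereas CFTR is a large membrane protein that folds inefficiently. Could its production simply depress luciferase output?

Competition for expression machinery is most troublesome when the reporter is a co-transfected plasmid. Here it is integrated, and the reading is normalised to protein, which largely accounts for cell loss. If roughly 60 to 80% of cells take up DNA, halving the whole-well signal requires a fall of roughly 60 to 85% in those cells. That would be a severe general shutdown for an ordinary dose of 400 ng in a 12-well plate, and I would expect accompanying rounding or reduced protein yield. Endoplasmic reticulum stress also tends to activate NF-κB. Burden could contribute, but I doubt it explains the whole decline in healthy-looking cultures.

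I also wonder how restful the baseline is, since transfected DNA can stimulate innate signalling. With total DNA constant, that should be similar across doses, so it is unlikely to create the trend. Untransfected wells would show how much it raises the starting level.

My working explanation would be that wild-type CFTR expression dose-dependently lowers basal NF-κB-driven transcription in these cells, without yet implying that chloride transport is responsible. Next I would titrate wild type against G551D CFTR, which reaches the surface but gates poorly, matching mature protein by blot and reading an endogenous target such as IL-8 mRNA alongside a constitutive reporter. Suppression by wild type alone would implicate channel activity and exclude burden. Equal suppression with the constitutive reporter unchanged would suggest a conductance-independent effect, while a parallel fall in both reporters would overturn my explanation.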